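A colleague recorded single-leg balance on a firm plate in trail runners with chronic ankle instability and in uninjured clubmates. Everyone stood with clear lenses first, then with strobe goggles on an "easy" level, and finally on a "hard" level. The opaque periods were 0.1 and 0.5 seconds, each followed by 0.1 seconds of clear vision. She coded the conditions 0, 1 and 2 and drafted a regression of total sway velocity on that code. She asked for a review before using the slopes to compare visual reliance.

A single slope would portray a steady climb where there is probably a jump and then a plateau, and it could blur the group difference. Occlusion is opaque / (clear + opaque), and frequency is 1 / (clear + opaque), so "easy" means 50% at 5 Hz and "hard" means 83% at about 1.7 Hz. The extra occlusion comes with slower flicker.

Uninjured runners will probably sway about equally at both levels. Injured runners may do worse on "easy", though that possibility rests on little evidence.

She should rename the levels by their timings and analyze them as categories. After computing 100 × (condition − baseline) / baseline for each runner, she should test the group-by-level interaction two-sided before any pooling. She should also plot raw velocities by group and count retries, which add practice and fatigue.

Because the slower level always came last, any improvement there could reflect learning, and reanalysis cannot settle that. She needs a counterbalanced session before calling either level harder.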